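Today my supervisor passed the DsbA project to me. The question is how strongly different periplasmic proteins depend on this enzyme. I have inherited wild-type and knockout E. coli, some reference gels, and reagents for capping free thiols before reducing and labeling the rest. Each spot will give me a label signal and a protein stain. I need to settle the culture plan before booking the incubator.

My first instinct is to put two matched flasks on one shaker. But matching only equalizes the oxygen supply, and oxygen probably gives some substrates another route to their disulfides. For a stable protein, the fraction left reduced is about the oxidation half-time divided by the sum of that half-time and the doubling time. If oxidation takes minutes and doubling takes an hour, a real substrate could be around nine-tenths oxidized in my knockout.

So I need both strains in completely full, sealed 15 mL screw-cap tubes, with the flasks as a parallel comparison. I will seed lightly so that most protein is made after oxygen drops, read density from spare tubes, and acid-quench growing cells as soon as the caps come off. Within each condition, I will divide wild-type label per protein by the knockout value.

The evidence behind this is narrow, so I will check that knockout OmpA loses much more label when sealed. I also cannot assume that dependence in those tubes means a requirement in air.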